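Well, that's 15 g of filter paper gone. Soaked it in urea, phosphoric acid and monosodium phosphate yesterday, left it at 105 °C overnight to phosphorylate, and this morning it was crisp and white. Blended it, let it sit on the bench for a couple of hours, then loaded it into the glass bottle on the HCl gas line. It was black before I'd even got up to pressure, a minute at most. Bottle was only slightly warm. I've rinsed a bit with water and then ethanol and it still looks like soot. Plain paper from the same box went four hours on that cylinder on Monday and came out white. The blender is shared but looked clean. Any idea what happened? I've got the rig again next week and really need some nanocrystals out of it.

My best bet is an unfinished cure. Urea decomposes slowly at 105 °C, so overnight probably left more than half of it, however crisp and white the paper looked. Undercured material blackens almost instantly in HCl gas, apparently because of urea or its breakdown products, though the mechanism is unknown. Monday's paper had none of those. The black batch can't be rescued.

Start the next batch at least four days before your slot. Cure at 105 °C with ventilation, weighing periodically until the mass nearly levels off, roughly two to three days. It should end slightly above the initial dry solids minus the urea. Slight surface browning is fine, but further heating degrades the cellulose. Blend and let it regain about 6% moisture, since hydrolysis needs that water.

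Washing between the oven and the gas should also work. Blend the cured paper in water and rinse until the conductivity levels off, then rinse with 0.1 M HCl and water again, and air-dry. The bound phosphate stays on.

Metal or residue from the blender is a distant second, and tearing by hand avoids it. To check, prepare three 0.5 g samples: fully cured unwashed paper, washed treated paper, and plain paper from that blender. Gas them separately, admitting HCl slowly. If only the unwashed one blackens, cure longer or wash. If the plain one darkens, suspect the blender. Then scale up whichever treated sample stays pale, in a loose, shallow layer, for Monday's four hours.

Afterwards, purge to the scrubber, neutralise in water to pH 6.5, wash, adjust to about pH 9 and sonicate or microfluidize at 1 wt%. Titrate some acid-washed, rinsed paper before your rig day, because low charge makes dispersion difficult. If it's well under 1 mmol/g, cure a fresh batch at 150 °C for 20 to 30 minutes and wash it before gassing.

As insurance, hydrolyse plain paper too, or use Monday's if you kept it. You can wash, phosphorylate and disperse that without needing the rig again.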